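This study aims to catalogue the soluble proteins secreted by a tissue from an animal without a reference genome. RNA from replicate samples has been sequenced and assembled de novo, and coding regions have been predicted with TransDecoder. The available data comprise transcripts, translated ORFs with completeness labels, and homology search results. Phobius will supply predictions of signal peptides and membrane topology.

Before any protein is rejected for having an N-terminal helix in place of a signal peptide, it will be trimmed to the nearest methionine upstream of that helix and reassessed. TransDecoder can include residues ahead of the true start, displacing a signal peptide so that Phobius reads its core as membrane-spanning. Single-pass filtering would lose these proteins, whether labelled complete or 5′-partial.

1. We will run Phobius on all ORFs, including 5′-partial ones.
2. We will select those lacking a signal peptide but having a helix that begins within about 70 residues of the N-terminus.
3. We will locate the closest methionine upstream of the helix, remove all preceding residues, and log the change. Proteins without one will be recorded as unresolved.
4. We will rerun Phobius and accept a revised start only where a signal peptide appears.
5. We will flag these rescues, pool them with first-pass positives, and only then exclude proteins that retain transmembrane helices.

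The 70-residue window is untested. We will plot the fraction rescued against original helix position and extend the window if rescues remain frequent at its boundary.

Because truncation can make a true anchor resemble a signal peptide, we will check that homologs begin near each revised start and that the deleted segment is not conserved. A second predictor will be used to confirm cleavage sites. If proteomic data become available, peptides from a deleted segment will count against that edit.

The correction rests on limited practical experience with homology-selected candidates, and its error rate is unknown, so rescues across the whole proteome will be treated cautiously. We will estimate the share that a single pass would have lost as rescued / (rescued + first-pass positives). Signal peptides absent from the assembly, and proteins exported without one, will remain undetected.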